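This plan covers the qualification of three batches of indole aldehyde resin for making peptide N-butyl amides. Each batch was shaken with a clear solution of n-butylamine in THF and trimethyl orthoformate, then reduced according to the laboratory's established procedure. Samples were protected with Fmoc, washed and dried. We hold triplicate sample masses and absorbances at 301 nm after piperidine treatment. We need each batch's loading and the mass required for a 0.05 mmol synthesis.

The amine here is a freely miscible liquid that was already in solution in THF. That determines whether the attachment conditions need reconsidering. Unprotected ω-amino acids that resist this solvent are instead loaded from 3:2 acetic acid/methanol, where orthoformate tends to deliver only about a third as much as a large excess of 3 Å sieves removed before reduction. Our batches involve neither that solubility problem nor that medium. We will therefore retain the established procedure and analyze the readings normally.

For each sample, we will multiply the blank-corrected absorbance in a 1 cm cell by the solution volume in mL and the dilution factor. Dividing by 7.8 times the dry mass in mg gives mmol/g. We will report the mean and standard deviation for each batch, and repeat discordant triplicates with freshly dried material.

The required mass in grams will be 0.05 divided by the batch mean. Should we later want to optimize loading, a small comparison of drying agents would be appropriate, with no presumption that sieves will win.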